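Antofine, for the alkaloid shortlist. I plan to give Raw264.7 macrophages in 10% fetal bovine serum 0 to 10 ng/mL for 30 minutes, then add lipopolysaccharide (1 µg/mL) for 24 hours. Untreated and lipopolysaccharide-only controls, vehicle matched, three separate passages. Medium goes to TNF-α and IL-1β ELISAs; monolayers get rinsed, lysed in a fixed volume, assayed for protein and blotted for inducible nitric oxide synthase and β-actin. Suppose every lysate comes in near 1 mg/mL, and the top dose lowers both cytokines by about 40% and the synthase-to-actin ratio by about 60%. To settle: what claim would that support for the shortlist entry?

The ELISAs report how much cytokine accumulated per well, so fewer living cells could mimic suppression. That deserves a look because antofine can be cytostatic or cytotoxic at nanomolar concentrations, and your top dose is about 28 nM. However, explaining a 40% fall that way would take the loss of roughly 40% of the producing cells. Dead macrophages largely detach or leak their contents, so rinsed monolayers lysed in a fixed volume would yield clearly less protein. Yours would all be near 1 mg/mL. The synthase also falls relative to actin, which simply having fewer cells would not cause. Substantial killing is therefore an unlikely explanation.

The other consideration is that this alkaloid class can inhibit translation, which would affect newly induced proteins more than existing actin. Unchanged total protein after 24 hours argues against a severe shutdown, although partial inhibition could contribute. That bears on how the compound works, while the reduction in mediators would still be real.

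The result would support an entry of in vitro anti-inflammatory activity. I would write: "In lipopolysaccharide-stimulated Raw264.7 macrophages, antofine at 10 ng/mL (30-minute pretreatment, 24-hour stimulation) lowered TNF-α and IL-1β in the medium by about 40% and actin-normalised inducible nitric oxide synthase by about 60%, without detectable loss of adherent cell protein." That earns it a place on the shortlist, with mechanism and selectivity left for follow-up.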